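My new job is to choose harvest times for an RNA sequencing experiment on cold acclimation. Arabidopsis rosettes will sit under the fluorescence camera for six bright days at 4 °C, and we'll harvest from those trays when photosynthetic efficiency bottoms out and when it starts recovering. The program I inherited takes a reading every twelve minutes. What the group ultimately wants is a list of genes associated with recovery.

First I'll stretch the interval to 60 minutes. More frequent saturating pulses can substantially inhibit cold plants despite adding hardly any light. That could shift my harvest times and put responses to flashing on our gene list. I'll also hold daytime dark relaxation to two minutes, as longer spells may trigger their own stress responses.

This limit is poorly established, so before sequencing I'll run six days alongside plants pulsed only before dawn, comparing Fv/Fm each morning and ΦPSII at the close. If hourly imaging lowers either, I'll slow down further.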